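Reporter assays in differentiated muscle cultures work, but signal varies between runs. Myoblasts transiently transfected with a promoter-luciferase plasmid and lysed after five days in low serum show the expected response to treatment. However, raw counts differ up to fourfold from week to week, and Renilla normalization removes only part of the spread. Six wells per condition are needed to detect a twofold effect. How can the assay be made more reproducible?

The likeliest source is variable differentiation, which Renilla cannot correct. Use one low-passage bank and one horse serum lot, seed by count, and switch at the same confluence. Scoring fusion in parallel wells will show whether it tracks the signal.

Transfection and plasmid loss come next. Transfect attached, nearly confluent myoblasts with one master mix from a single DNA preparation, and switch to low serum about four hours later. Transfecting in suspension can impair fusion, at least with GenJet in C2C12, so check myotube formation if you do that. Check that Renilla itself does not respond to treatment or differentiation, and use aliquoted substrate at room temperature after complete lysis.

Express results as fold change over same-plate vehicle controls and analyze log ratios with run as a block. If fold changes agree, differing raw counts matter little.

If scatter persists, a stable reporter pool removes transfection variability for about two weeks of selection.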